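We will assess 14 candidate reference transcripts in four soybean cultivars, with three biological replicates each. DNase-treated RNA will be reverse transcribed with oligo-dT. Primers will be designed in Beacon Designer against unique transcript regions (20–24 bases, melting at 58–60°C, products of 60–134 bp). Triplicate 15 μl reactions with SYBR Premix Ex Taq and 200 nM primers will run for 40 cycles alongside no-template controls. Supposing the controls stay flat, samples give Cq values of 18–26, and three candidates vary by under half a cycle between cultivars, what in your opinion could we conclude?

SYBR Green reports any double-stranded product, so the first question is whether your signal belongs to the intended transcripts. Primer-dimers would have to supply a substantial share of the fluorescence at cycles 18–26 to create false stability. Dimers usually form most readily without template, and your controls stay flat through 40 cycles, so that is very unlikely. Those controls cannot exclude off-target products from cDNA, but unique-region primers and fairly abundant targets make a dominant unrelated product unlikely too. A melt curve is an easy confirmation.

The method also assumes that one primer pair sees one gene, which is easiest in a genome with few duplicates. Soybean is an ancient polyploid, and most of its genes have a close paralog. Targeting unique regions addresses this, provided uniqueness was judged against the whole genome. Even if a pair did amplify both copies, a stable summed signal would still work for normalization. Only the assignment to a single locus would change.

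Finally, primers designed from one sequence are assumed to fit every cultivar. Cultivated soybean has low sequence diversity, so few of these short sites should differ. A mismatch would generally delay Cq in one cultivar and make a good candidate look unstable. To produce false stability, it would need to cancel a real expression difference almost exactly, which is implausible for three separate genes.

In my opinion, you could conclude that these three are good reference candidates across the four cultivars, in the tissue and conditions sampled. With equal RNA input, a spread below half a cycle means less than about 1.4-fold variation, including technical noise. I would normalize to their geometric mean, using measured primer efficiencies. The result would not establish a firm order among the three, or their stability in other tissues or treatments.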